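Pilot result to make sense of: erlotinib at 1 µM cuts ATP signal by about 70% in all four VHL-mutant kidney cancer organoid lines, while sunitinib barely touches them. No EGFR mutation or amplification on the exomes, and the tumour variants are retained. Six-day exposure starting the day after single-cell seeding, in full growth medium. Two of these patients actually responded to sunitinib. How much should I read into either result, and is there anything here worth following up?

I wouldn't read either as a prediction of patient response. The sunitinib result is expected, and the erlotinib effect most likely reflects your culture conditions.

Sunitinib works in kidney cancer mainly by blocking VEGF receptors on tumour vessels. Your organoids lack a vasculature, so there is no conflict with the two clinical responses. Raising the dose would mostly measure off-target toxicity.

Assuming your medium contains EGF, erlotinib is probably blocking the growth signal you supply, which needs no EGFR alteration. Adult kidney cancer organoids generally need added EGF to form, even when VHL is mutated. Dosing single cells exaggerates the effect because you are measuring organoid formation, and 70% less ATP after six days could reflect slower growth without any death. VHL loss can drive autocrine TGF-alpha signalling through EGFR, so real dependence is possible, but EGFR inhibitors have been disappointing in clear cell patients.

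It is worth one follow-up experiment:

1. Let organoids form in your usual medium for four to seven days, wash, and compare usual, low and no EGF, each with its own vehicle control. Keep one arm with your original timing.
2. Run erlotinib from about 1 nM to 3 µM, with cetuximab as an independent check that the effect is through EGFR.
3. Read a spare plate on dosing day so you can calculate growth rate corrected responses, and add imaging with a death stain to separate arrest from killing.
4. Include normal kidney organoids, ideally matched, to test tumour selectivity.

If EGF withdrawal mimics erlotinib and the drug adds little more, or normal organoids are equally sensitive, I'd drop it. If sensitivity disappears in established organoids, it was mainly an outgrowth effect. The occasional line that grows without EGF and remains selectively sensitive is worth pursuing with phospho-EGFR and TGF-alpha measurements.

For the wider screen, use established organoids in the lowest EGF that supports growth. To probe VHL biology directly, try belzutifan with VEGFA secretion or HIF-2 target expression as the readout, since ATP may barely move. Modelling sunitinib response needs endothelial co-culture or xenografts.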